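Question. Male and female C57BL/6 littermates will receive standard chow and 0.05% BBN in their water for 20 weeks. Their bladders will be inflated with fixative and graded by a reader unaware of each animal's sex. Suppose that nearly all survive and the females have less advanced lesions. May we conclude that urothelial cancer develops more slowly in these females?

Model answer. Biased grading is the obvious concern, but the reader is blinded.

The inference also treats less disease in one organ as less disease overall. That fails whenever one group develops its cancers at an unsampled site. BALB/c females on this regimen, for example, seem protected if judged by their bladders, yet most develop carcinoma of the renal pelvis or ureter, the likeliest reason that many die before week 20.

These animals, though, are C57BL/6. At this dose and duration, neither sex shows that upper tract pattern, and late bladder tumors with few early deaths are the expected course in females. Bladder grades therefore make a fair comparison, and the ordinary conclusion holds that disease develops more slowly in females of this strain.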